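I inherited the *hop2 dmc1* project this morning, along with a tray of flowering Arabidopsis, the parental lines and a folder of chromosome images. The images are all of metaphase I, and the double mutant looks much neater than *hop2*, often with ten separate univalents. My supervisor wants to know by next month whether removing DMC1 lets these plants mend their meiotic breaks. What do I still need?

I need later cells. Those univalents could contain broken chromatids, probably held against their sisters by cohesion, and the pieces might only scatter once sisters separate. I will find about 50 cells at anaphase II to early telophase II per genotype, across several plants, leaving metaphase II out of that count. I will also compare seeds per silique with *dmc1*. Provided breaks do form, fragmentation and seed set near *dmc1* levels would support restored repair. If nearly all late cells are fragmented, repair is still defective, however neat the folder looks.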